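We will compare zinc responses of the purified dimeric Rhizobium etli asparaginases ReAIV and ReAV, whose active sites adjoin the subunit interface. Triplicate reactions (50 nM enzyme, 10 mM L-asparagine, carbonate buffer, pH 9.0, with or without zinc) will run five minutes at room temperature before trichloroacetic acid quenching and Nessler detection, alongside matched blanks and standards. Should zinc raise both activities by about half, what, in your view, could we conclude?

If this conclusion proved wrong with clean blanks and standards, I would look at what happens only in tubes containing working enzyme. One possibility is that dilution splits the dimers and zinc merely holds them together. For that to explain a rise by half, at least a third of the enzyme would have to be dissociated and inactive without zinc, requiring a dissociation constant of roughly 15 nM or weaker and separation within the handling time. Dimers with substantial interfaces supporting their active sites are usually tight, and nothing here suggests otherwise. These enzymes also have an active-site zinc site, which offers a simpler explanation. I consider dissociation unlikely, and a similar zinc effect at a different enzyme concentration would check it.

The other thing I would examine is substrate use. At an illustrative 100 turnovers per second, 50 nM enzyme consumes 1.5 mM asparagine in five minutes, while several hundred per second would consume much of the supply. That could matter for the exact figure, but depletion slows the faster reaction more, so it would shrink a zinc effect and could not create one. Your ammonia readings will show the conversion directly. If it exceeds roughly 20%, I would shorten the incubation before quoting initial rates or treating the two responses as equal. Any effect of zinc on Nessler colour is covered by the matched blanks and standards.

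I would conclude that added zinc stimulates both ReAIV and ReAV by about half under these conditions, most likely as intact dimers. That fits the filling of metal sites left partly empty after purification or dilution, although it does not prove that mechanism. It would not show equal zinc affinities or that zinc is dispensable, since both preparations probably carry some already. Those questions need metal removal and a zinc titration.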